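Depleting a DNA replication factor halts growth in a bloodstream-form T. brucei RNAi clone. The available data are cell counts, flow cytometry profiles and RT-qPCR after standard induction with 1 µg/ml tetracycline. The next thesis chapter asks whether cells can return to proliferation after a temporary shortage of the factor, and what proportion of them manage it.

A count taken after washing reflects both whether RNAi has stopped and whether cells can still divide. Only the second is of interest, yet every wash leaves some inducer, and the residue rises with the dose. Routine tetracycline can exceed need several hundredfold, so a flat curve could simply reflect continuing knockdown. Too little inducer, however, leaves cells that never arrested. The right dose is therefore the lowest that arrests fully.

That dose must also be dependable, so choose doxycycline. Despite binding the repressor more tightly, it can permit recovery at about 300 pg/ml. Tetracycline requires roughly 2 ng/ml and is reportedly more erratic.

1. In medium with tetracycline-free serum, test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside standard induction. Select the lowest concentration that reproduces full arrest in every repeat. Until a lower dose fails, you have not found the minimum.
2. Induce about 3×10^5 cells per ml for 12 hours. Pellet, wash in 20 ml of medium, and resuspend with selection drugs but no inducer.
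3. Because transcript and protein take time to return, follow counts and mRNA for at least three days. A day's lag does not establish permanence.
4. Because cells that have escaped RNAi also grow, challenge recovered cultures with 1 µg/ml tetracycline. They should arrest again, and continued growth suggests escape.
5. Because a few survivors can resemble a whole population recovering late, plate tenfold dilutions at washout beside washed, uninduced cells. With n cells per well and cloning efficiency E, the expected empty fraction is exp(−nE). Thus E = −ln(fraction of empty wells)/n. Divide by the control's efficiency to estimate the share recovering, which may be a small minority.

The doses and timings derive from one VSG line. Doxycycline's consistency advantage is unquantified, and washout failure at high doses is inferred, so establish the dose and confirm mRNA recovery in this clone.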